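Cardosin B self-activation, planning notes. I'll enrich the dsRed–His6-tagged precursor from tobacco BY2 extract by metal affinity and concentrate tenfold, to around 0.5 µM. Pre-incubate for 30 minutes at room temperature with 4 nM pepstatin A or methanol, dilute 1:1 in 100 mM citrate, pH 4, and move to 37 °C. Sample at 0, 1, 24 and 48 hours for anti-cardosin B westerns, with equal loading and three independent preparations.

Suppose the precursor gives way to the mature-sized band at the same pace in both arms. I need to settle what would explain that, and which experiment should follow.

Equal processing with and without pepstatin would ordinarily suggest that a non-aspartic protease is responsible. However, nanomolar pepstatin doses come from assays with trace enzyme, where binding barely depletes the inhibitor. This preparation is a concentrated precursor, every molecule of which is a potential enzyme.

After dilution, there will be about 250 nM precursor and 2 nM pepstatin. Binding is one to one, so even with unlimited affinity the inhibitor can occupy only 0.8% of the potential sites. It might briefly delay a reaction seeded by a trace of active enzyme, but would be exhausted once about 1% had activated, and these time points could easily miss that lag. Pre-incubation cannot fix the shortfall, and even a tenfold overestimate of precursor would leave over 90% uninhibited.

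A co-purifying BY2 protease is also credible, since metal affinity only enriches the precursor, concentration retains contaminants, and 48 hours allows trace activity to matter. However, self-activation and contaminant cleavage both predict matching arms here, and a mature-sized western band establishes neither the responsible enzyme nor activity of the product.

The likeliest explanation for the equal pace is simply too little pepstatin, leaving self-activation untested. Repeat with about 1, 10 and 50 µM final pepstatin and matched methanol, add samples within the first hour and between 1 and 24 hours, and confirm inhibition with a peptide substrate. Processing that persists would implicate another protease class, to be examined with E-64, AEBSF and EDTA. Blocked processing would implicate an aspartic protease, either cardosin or a tobacco enzyme. To separate those, prepare a catalytic Asp-to-Ala precursor identically: if it stays intact while the wild type matures, processing depends on cardosin's own activity.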